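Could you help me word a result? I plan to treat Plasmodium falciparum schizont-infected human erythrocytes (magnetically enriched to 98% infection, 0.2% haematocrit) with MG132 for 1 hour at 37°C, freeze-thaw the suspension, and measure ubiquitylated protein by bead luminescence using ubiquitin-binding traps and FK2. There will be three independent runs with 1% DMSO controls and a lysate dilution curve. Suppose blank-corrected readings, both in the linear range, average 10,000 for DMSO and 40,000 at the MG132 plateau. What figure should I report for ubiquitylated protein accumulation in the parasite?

Report a fourfold increase over the DMSO control (40,000/10,000), equivalent to a 300% rise. You could write: "MG132 treatment for 1 hour increased the ubiquitylated protein signal in P. falciparum schizont-infected erythrocytes fourfold at plateau relative to 1% DMSO (mean of three independent experiments)." Calculate the ratio within each run, and add the SD or confidence interval and the MG132 concentration.

The ratio is valid because both readings are blank-corrected and in the linear range. The lysate does contain red cell proteins, but for these to explain the rise, the host compartment would need a brisk flow of substrates to its proteasomes. Mature erythrocytes make no new protein and have little ubiquitin-dependent turnover, whereas schizonts are making and degrading protein rapidly. Only 2% of your cells are uninfected, and in the rest the parasite has consumed much of the host cytoplasm. Any steady host background would be in both readings and would make the ratio slightly conservative. You can reasonably attribute the accumulation to the parasite.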